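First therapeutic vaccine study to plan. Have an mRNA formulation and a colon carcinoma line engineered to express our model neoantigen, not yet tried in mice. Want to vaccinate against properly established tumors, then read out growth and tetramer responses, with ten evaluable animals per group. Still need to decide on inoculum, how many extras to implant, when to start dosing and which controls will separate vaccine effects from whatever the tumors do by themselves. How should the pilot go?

First establish that the line grows progressively in immunocompetent mice, because the neoantigen alone may cause rejection that looks like vaccine efficacy.

1. Implant five syngeneic mice each with 100,000, 500,000 and 2 million cells subcutaneously in 100 µL PBS, plus five with 500,000 parental cells.
2. Measure three times weekly for four to five weeks. Check blood tetramers on days 7 and 14, and antigen retention at harvest. Choose the lowest dose giving at least 80% progressive tumors and a two to three week treatment window.
3. Alongside, vaccinate three tumor-free mice to validate the formulation and tetramer. For an LNP, 5 µg intramuscularly, repeated a week later, is a reasonable start.
4. For the main study, divide ten by the fraction eligible and add a margin, giving about 14 implants per group at 80%.
5. Randomize at 50 to 100 mm³ after two consecutive increases, typically on days 7 to 12. Give three doses five to seven days apart, measure blinded and bleed a week after priming and boosting.
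6. Compare vaccine with buffer and identically formulated irrelevant mRNA, which captures innate stimulation.

If only engineered tumors regress, try a lower-expressing clone or a host tolerant to any attached reporter. You could also pilot one 200 µg intraperitoneal dose of anti-CD8 at implantation against isotype, if tumor size lets you wait about three weeks for CD8 recovery before vaccinating. Blunting that early response might weaken later therapy, so include undepleted vaccinated controls and compare responses and the residency marker CD103 on tetramer-positive tumor cells of the CD8 lineage. If growth outruns the response, lower the inoculum and start nearer 50 mm³.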